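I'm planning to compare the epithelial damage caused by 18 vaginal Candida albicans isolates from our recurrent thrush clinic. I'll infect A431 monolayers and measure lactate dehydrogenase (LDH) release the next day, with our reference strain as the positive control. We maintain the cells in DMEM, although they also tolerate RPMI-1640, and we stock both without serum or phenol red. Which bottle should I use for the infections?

LDH escapes when cells are injured, and C. albicans injures them largely through its hyphae. Vaginal isolates can stay as yeasts or short germ tubes in shaken, serum-free DMEM while the reference makes hyphae. Most filament in buffered RPMI. A DMEM plate might therefore miss your isolates despite a good positive control. Evidence of such failed assays is anecdotal, so RPMI is a starting choice that needs checking.

Seed 5 × 10⁴ cells per well in 96-well plates, grow to confluence and serum-starve overnight. Add one yeast per 100 cells in serum-free, phenol red-free RPMI, incubate under CO₂ and measure LDH at 24 hours. On A431, expect most isolates to give about a tenth to a third of the reference's damage.

Before running all 18, test five and the reference in both media at 1:100 and one higher dose. Give each medium uninfected and full-lysis wells, and inspect hyphae at 4 and 24 hours. DMEM is acceptable if it gives clear, similarly ranked signals without saturating the reference. Otherwise, proceed in RPMI once it shows measurable isolate damage.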